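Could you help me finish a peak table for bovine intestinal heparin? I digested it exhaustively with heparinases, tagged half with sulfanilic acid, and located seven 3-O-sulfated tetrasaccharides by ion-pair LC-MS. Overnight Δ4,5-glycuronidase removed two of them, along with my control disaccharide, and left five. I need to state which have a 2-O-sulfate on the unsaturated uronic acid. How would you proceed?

Leave those five unassigned for now. Cleavage supports a free 2-OH in the other two, but such tetrasaccharides often resist without any 2-O-sulfate, however well the control digests. The low 6-O-sulfation of your material probably contributes.

The deciding reagent is Δ4,5 2-O-sulfatase. Dilute 100 µL of tagged digest three- to fivefold in 5 mM sodium phosphate, pH 7.0, add 20 milliunits of sulfatase alone, and leave it for 24 hours at room temperature. Run an untreated aliquot and, ideally, a known 2-O-sulfated tetrasaccharide alongside.

Compare the traces at 265 nm and by MS. A 2-O-sulfated peak shrinks while a product 79.96 Da lighter grows, often within an existing peak. Insist on a retention change, which excludes sulfate loss in the source. Unchanged peaks probably have a free 2-OH.

Then take diode-array spectra of your untagged half beside known compounds of both types. Terminal 2-O-sulfation lowers the maximum near 232 nm by about 2 nm. Enter an assignment where spectrum and sulfatase agree, and mark the rest tentative.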